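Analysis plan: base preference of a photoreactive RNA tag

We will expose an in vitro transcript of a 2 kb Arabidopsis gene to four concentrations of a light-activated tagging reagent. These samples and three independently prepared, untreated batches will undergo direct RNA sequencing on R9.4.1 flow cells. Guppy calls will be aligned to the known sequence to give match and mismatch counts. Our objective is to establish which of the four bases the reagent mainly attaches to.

With this pore and base-caller, uridine is the most error-prone base, and it can receive most of the added mismatches even when cytidine carries the modification. Totals by reference base could therefore name the wrong target. Subtracting untreated totals would not help, since the increase itself can fall at U. We will use pooled rates to describe dose response and assign the target as follows.

1. For every sample and position, we will compute mismatches / (matches + mismatches).
2. We will use disagreement among the untreated batches to fix a minimum coverage and a noise threshold before examining treated samples.
3. From each treated rate, we will subtract the mean untreated rate at that same position. This is the essential step, because it measures every site against its own tendency to be miscalled.
4. We will rank the differences and count reference A, C, G and U in the highest and lowest 5%, roughly 100 positions each.
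5. We will nominate a base only if its share of the highest group exceeds its share of both the lowest group and the whole transcript.
6. We will require that enrichment to persist at other cutoffs, such as 2% and 10%, and to vanish when untreated batches are compared with one another.

Supporting analyses will cover indel rates across doses and dwell times in five-base windows centered on the nominee. Dwell will be judged by effect size, because many modifications shift it only slightly. An unchanged raw current will not exclude modification.

The outcome will be a probable parent base, with no claim about adduct structure or individual molecules. The approach is unreliable for 2′-O-methylation, and its supporting evidence is narrow. We will therefore also process versions of our transcript made with known modified nucleotides and check that the correct bases are recovered.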